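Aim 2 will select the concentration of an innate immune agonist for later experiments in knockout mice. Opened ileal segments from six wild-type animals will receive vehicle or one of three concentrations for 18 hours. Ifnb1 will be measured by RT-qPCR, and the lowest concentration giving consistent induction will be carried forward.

Selection will consider detached villi as their own sample, since they can hold all detectable induction while the wall stays flat at every concentration. Medium and rinses will be centrifuged (provisionally 500 × g, five minutes, 4 °C), with villus recovery confirmed microscopically. Pellet and wall will be extracted separately. Treated and vehicle segments will be matched within animals for Peyer's patches, because villi from patch-bearing segments may respond more. We will compute 2^−ΔΔCq per animal, fraction and segment type, and choose the concentration from whichever fraction responds.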